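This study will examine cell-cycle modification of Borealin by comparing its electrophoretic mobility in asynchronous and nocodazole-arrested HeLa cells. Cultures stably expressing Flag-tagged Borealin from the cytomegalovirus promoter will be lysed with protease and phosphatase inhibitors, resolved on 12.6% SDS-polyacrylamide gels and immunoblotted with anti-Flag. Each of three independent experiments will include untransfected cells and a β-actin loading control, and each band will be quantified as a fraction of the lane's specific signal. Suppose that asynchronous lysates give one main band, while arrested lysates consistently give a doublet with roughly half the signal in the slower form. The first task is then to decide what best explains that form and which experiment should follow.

A slower form appearing in arrested cells fits Borealin's place in the chromosomal passenger complex, where it is exposed to mitotic kinases such as CDK1. Phosphorylation can visibly retard a protein of this size, whereas ubiquitin or SUMO would give a much larger step than a close doublet. Your untransfected lane deals with anti-Flag cross-reactivity.

The tag and promoter could conceivably create a modification that native Borealin never receives. However, the same construct gives one main band in asynchronous cells, so the artefact would have to be specific to arrest and affect half the protein. The short Flag peptide is an unlikely mitotic kinase target, and excess protein would more probably dilute the modified fraction by outnumbering its partners. Expression level may influence the 50% figure, but is unlikely to have invented the shift.

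Nocodazole also depolymerises microtubules and stresses cells during prolonged arrest, so the band might reflect the drug more than mitosis. Yet caspase cleavage would give faster fragments, and sustained mitotic kinase activity is the simpler explanation. With only a few percent of asynchronous cells in mitosis, you would expect little slow form there. Arrest may exaggerate its abundance, which a drug-free mitotic shake-off could later assess.

The phosphatase inhibitors preserve the modification as intended, but would also block the obvious follow-up if carried into it. Vanadate, fluoride and EDTA all inhibit lambda phosphatase strongly enough to risk a false negative, though washing an immunoprecipitate readily removes them.

Mitotic phosphorylation is the best explanation, and a phosphatase test should come next. Immunoprecipitate Flag-Borealin from arrested cells, wash it into inhibitor-free buffer with manganese, and split it between buffer alone, lambda phosphatase, and phosphatase plus inhibitors. I expect the doublet to collapse into the faster band only with active enzyme, after which you can map the sites.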